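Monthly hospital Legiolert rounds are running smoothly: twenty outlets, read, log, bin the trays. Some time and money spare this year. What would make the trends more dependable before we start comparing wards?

I'd start confirming positives before binning the trays. Other bacteria can repeatedly turn one outlet's wells positive, skewing a whole ward, while the next outlet's positives are real. Have five to ten random positive wells per tray, large and small, tested by L. pneumophila PCR under BSL-2. If any fail, test the rest and recalculate from confirmed wells, or report the tray as unquantifiable. Label past counts presumptive, and ease off only where an outlet consistently confirms. Have wells subcultured on BCYE with and without cysteine too, then serogroup and freeze isolates for later typing.

Next, split two or three samples each round, favoring usually positive outlets, to learn how much difference is just noise. Keep sampling consistent (first draw or flushed, time of day, test volume), and record temperature, disinfectant residual and outlet use. Join a proficiency scheme if you haven't already.

Twenty outlets leaves few per ward, so spend what remains on more, matched by type. Compare the proportion positive as well as counts over six to twelve months, checking whether one tap drives the result.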